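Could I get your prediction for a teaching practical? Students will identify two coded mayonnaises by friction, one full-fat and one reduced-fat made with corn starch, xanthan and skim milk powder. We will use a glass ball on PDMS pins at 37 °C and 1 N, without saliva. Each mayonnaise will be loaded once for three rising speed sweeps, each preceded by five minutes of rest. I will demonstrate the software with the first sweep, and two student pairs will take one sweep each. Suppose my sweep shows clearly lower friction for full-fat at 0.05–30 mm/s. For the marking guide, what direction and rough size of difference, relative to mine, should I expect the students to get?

I can treat repeated sweeps as replicates when the lubricant is a stable liquid that forgets each run. Mayonnaise is a structured emulsion, and these sweeps share one loading. My demonstration gets fresh material, while the students get material that has already been rubbed through the whole speed range and held longer at 37 °C.

Why would full-fat be more slippery at first? At these speeds, friction depends largely on what coats or enters the contact. Its crowded droplets can readily coalesce and spread oil over hydrophobic PDMS. In the reduced-fat product, starch, xanthan and milk protein probably delay that film. But it still contains oil, and a tiny contact needs very little. One complete sweep could deposit enough, while breaking down the starch structure, to bring its friction towards the full-fat value.

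Would five minutes of rest restore the starting state? Xanthan can recover much of its viscosity, but coalesced droplets will not re-emulsify, and oil is unlikely to leave the PDMS. Any evaporation would encourage further oil release. Deposited protein or starch could instead keep reduced-fat friction high, so convergence is not certain, although I think it more likely.

Without saliva, I can dismiss amylase digestion. Load and materials are the same for both products, so neither troubles me. What I cannot assume is that a difference in how quickly an oil film forms will survive once both samples have had time to form one.

I expect both pairs to find a much smaller gap, roughly zero to a third of yours, with full-fat slightly lower or indistinguishable, making identification unreliable. I am moderately confident of the shrinkage and less sure of its size. Given that risk, clean the surfaces and load fresh mayonnaise for each pair before marking them against your result.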